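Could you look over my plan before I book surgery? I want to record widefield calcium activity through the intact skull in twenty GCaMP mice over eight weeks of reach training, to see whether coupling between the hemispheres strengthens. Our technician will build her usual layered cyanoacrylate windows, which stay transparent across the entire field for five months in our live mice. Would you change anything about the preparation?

No, I wouldn't. I'd worry if you were coverslipping one wet layer of glue, which leaves permanent blind spots and costs you left–right pixel pairs. Then I'd suggest trying UV-cured NOA61, with bubbles removed first, alongside your own method, since it leaves fewer spots but results vary by lab.

Your technician's layered windows already stay clear everywhere, in living mice, well past eight weeks. NOA61 isn't proven better than that, and its performance for calcium imaging or beyond four weeks isn't established. Book the surgeries with her usual preparation.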